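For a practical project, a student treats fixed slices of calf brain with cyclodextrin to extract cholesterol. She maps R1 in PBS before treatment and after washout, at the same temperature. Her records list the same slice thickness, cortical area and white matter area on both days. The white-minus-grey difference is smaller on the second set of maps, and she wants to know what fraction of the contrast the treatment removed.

**1. When does a before-and-after comparison exaggerate the effect of extracting lipid, and does that apply here?**

It does so when the tissue also takes up water and expands, as hydrogel-embedded brain commonly does during SDS clearing. Everything left in the tissue becomes more dilute, which weakens contrast by itself. Her slices have unchanged thickness and areas, so neither tissue has expanded. Shrinking them in thiodiethanol would serve no purpose and would introduce solvent effects.

**2. How should she calculate her answer?**

She should use the ordinary comparison on the maps she already has. For each slice, she subtracts grey matter R1 from white matter R1 to obtain C, then evaluates 1 − C(treated)/C(untreated). She can summarize these fractions with their mean and spread, since buffer, temperature and volume all match.

**3. What can she conclude from that fraction?**

It is the share of R1 contrast removed by this treatment. To link it specifically to cholesterol, she should assay what was extracted and what remains, because extraction may be incomplete or may remove other material too.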